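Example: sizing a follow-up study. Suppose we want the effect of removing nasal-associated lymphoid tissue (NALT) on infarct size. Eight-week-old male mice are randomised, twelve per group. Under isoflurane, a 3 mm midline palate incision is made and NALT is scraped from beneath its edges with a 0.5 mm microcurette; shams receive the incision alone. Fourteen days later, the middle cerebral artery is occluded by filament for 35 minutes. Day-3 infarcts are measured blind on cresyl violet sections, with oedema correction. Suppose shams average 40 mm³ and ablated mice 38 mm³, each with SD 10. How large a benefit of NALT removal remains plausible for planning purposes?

Let's put the uncertainty on the board first. We have a 2 mm³ benefit, with a standard error of 10 × √(2/12), or about 4.1 mm³. With 22 degrees of freedom, our 95% interval runs from roughly 6.5 mm³ of harm to 10.5 mm³ of benefit.

Could we have left enough NALT behind to hide something bigger? Mouse NALT is a pair of small strips, a few millimetres long, lying on the nasal side of the palate close to the midline. Our incision and curette match that target, and fourteen days is unlikely to rebuild organised tissue once its supporting stroma is destroyed. If benefit scaled with removal, leaving a tenth would only lift our upper limit to about 12 mm³. We would need to leave about half to double it, which is unlikely with direct scraping. Nasal histology in the follow-up can document completeness.

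So we should treat a benefit of up to about 10 mm³, a quarter of the sham infarct, as still plausible, although our best estimate is only 5%. For 80% power at two-sided 5% significance, we need about 17 mice per group to detect that optimistic 10 mm³, or about 64 per group for 5 mm³.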